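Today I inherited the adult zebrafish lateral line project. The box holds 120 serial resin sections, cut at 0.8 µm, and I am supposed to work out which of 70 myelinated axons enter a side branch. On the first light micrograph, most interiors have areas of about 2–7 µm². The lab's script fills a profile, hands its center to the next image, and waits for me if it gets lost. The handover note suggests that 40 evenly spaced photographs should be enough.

I need diameters before accepting that number. From d = 2√(area/π), I get about 1.6–3 µm, all below the 4 µm mark where seeds become easy to lose.

Forty photographs would mean a third as many steps, but each could be four or five times as likely to fail. That leaves me with something like half again as much correcting. I could argue that a modest tilt keeps the center within the radius, but that ignores wobble, changing outlines and imperfect registration. I will photograph all 120, in grayscale, with about ten pixels across each axon.

I have little evidence about this fish or this script. Before thinning any series, I will run the same axons, including the usual share of tiny ones, through a short length at 0.8, 1.6 and 2.4 µm. Total stops will decide it.

My full workload should be 70 × 120 × the stop rate at 0.8 µm. I will hand-circle profiles that cannot fill, then check for jumps, sudden area changes and traces between sheaths before assigning branches.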